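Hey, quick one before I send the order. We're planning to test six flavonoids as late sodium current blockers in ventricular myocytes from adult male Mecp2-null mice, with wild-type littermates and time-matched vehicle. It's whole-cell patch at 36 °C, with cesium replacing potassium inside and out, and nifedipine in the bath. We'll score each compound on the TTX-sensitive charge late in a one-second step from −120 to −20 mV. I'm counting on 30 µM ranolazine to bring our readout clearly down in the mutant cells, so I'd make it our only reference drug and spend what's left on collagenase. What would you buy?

Should 30 µM ranolazine lower late sodium charge? Ordinarily it should. That concentration is above the usual half-blocking range for cardiac late current, so I would expect a clear but incomplete reduction.

What would have to be true for it to fail in these cells? The extra current might flow through channels that bind the drug poorly. But losing Mecp2 changes gene regulation and leaves the channel's coding sequence intact. The local anaesthetic binding site should still be there. Could another sodium channel isoform carry the current? Possibly, but ranolazine also blocks several neuronal and muscle isoforms. I cannot build a convincing case for resistance from that.

Could the protocol hide the block? Holding at −120 mV favours resting channels, which bind ranolazine weakly. That matters most for peak current. Here the measurement comes late in a one-second depolarization, so the drug has time to reach channels as they reopen. I expect useful block by then.

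Might something else be mistaken for late sodium current? Cesium suppresses potassium currents, and nifedipine suppresses L-type calcium current. TTX subtraction removes most of what remains. Drift at 36 °C could mimic inhibition, but the time-matched vehicle will reveal that. The littermates will show whether the mutant current is actually enlarged.

Would a second reference drug change any decision? I don't think so. TTX already defines the current and marks full block. Ranolazine only needs to show that the assay detects a partial blocker. Meanwhile, six compounds in two genotypes will take many healthy myocytes, and these mice are frail. Cell yield seems the likelier limit.

I am fairly confident that ranolazine will bring your readout clearly down, probably by half or more. I would send the order as planned, with ranolazine as the only reference drug and the remainder spent on collagenase.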